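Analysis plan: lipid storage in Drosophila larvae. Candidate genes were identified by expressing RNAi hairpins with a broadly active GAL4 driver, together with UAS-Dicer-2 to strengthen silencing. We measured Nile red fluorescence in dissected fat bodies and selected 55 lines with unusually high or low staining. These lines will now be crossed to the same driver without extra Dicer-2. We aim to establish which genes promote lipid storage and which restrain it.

Every line will be tested two-sided, and lines that contradict their original direction will stay in the analysis. Simply asking whether a smaller version of each effect survives would record a strong opposite response as a failure. Extra Dicer-2 deepens silencing and is especially helpful in neurons. Removing it could change an effect's sign if partial and severe depletion act differently, or if the gene has opposing roles in brain and fat body.

Both backgrounds will be reared together and stage-matched. For each, we will calculate log2(hairpin signal / that background's control signal). We will plot one against the other with the identity line and both zero axes, because a high correlation can conceal exceptions. Confidence intervals on opposite sides of zero will define a reversal, subject to confirmation in fresh crosses.

For confirmed cases, we will check larval development and try a weaker hairpin with Dicer-2 present. Recovering the unenhanced direction would implicate depth. Otherwise, we will compare fat body and neuronal drivers.

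We predict mostly weakened effects and possibly a few reversals. That expectation rests on limited worm evidence, so these crosses must establish whether it holds in flies.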